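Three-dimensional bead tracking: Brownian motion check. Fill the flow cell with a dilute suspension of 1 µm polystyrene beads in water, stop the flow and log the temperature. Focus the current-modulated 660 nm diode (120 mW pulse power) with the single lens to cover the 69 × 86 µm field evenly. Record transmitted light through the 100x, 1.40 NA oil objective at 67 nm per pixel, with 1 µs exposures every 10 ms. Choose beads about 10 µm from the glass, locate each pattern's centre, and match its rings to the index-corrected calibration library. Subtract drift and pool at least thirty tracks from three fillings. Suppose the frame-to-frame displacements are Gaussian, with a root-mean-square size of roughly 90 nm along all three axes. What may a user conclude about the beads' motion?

I first want the expected step size. A 1 µm sphere in water at about 20 °C has a diffusion coefficient of roughly 0.43 µm²/s, giving a root-mean-square displacement of about 93 nm per axis in 10 ms.

Could such a short exposure leave me measuring noise? At 120 mW, 1 µs delivers 120 nJ, or roughly 4 × 10¹¹ photons. Across about 1.3 million pixels, that is 300,000 each. Even if only 1% are detected, shot noise is about 2% per pixel, and the ring fit uses thousands of pixels. To produce 90 nm steps alone, localization error would have to be about 64 nm per frame. I would expect roughly 10 nm or less, which adds only about 1 nm to the measured step. Agreement between the axial and more precise lateral measurements also argues against noise.

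Could the surroundings distort the motion? At 10 µm from the glass, diffusion slows by roughly 3% laterally and 6% axially, shortening steps by only 1 to 3 nm. Settling contributes about 0.3 nm per frame, and one pulse per frame averages just 12 µW, too little to heat or push the beads appreciably.

I would let the user conclude that the beads move as expected for free, essentially isotropic Brownian diffusion at the 10 ms timescale, with a diffusion coefficient of about 0.4 µm²/s. This agrees with the Stokes–Einstein prediction and indicates that the instrument resolves real thermal steps along all three axes.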